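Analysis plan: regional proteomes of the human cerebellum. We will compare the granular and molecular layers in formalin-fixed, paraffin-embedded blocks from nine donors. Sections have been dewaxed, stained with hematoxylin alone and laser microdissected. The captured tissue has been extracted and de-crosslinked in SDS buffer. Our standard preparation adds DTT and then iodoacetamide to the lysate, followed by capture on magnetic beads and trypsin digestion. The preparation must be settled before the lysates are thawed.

We will keep the standard preparation. The order of steps becomes a concern with tissue stained with both hematoxylin and eosin, where reducing and alkylating in the lysate can cost most of the peptide yield, probably because of eosin. Such lysates need their proteins washed on beads first. Our sections received only hematoxylin, and nuclear staining alone does not cause that loss. We will therefore reduce and alkylate in the lysate, carry out SP3 bead clean-up, digest with trypsin, and compare the two layers within each donor.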